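**Study guide: hidden assumptions**

A hasty reader credits a slow fluorescence rise in a KRas binding assay entirely to a fluorescent nucleotide replacing its competitor. Yet the protein can produce a slow rise itself, probably by converting from a non-binding state. A model lacking that step should exaggerate how fast the competitor binds.

Fly geneticists measuring gene silencing may assume that two copies of an eye-colour reporter give twice the pigment of one. At some insertion sites they give far more, for unknown reasons, so silencing is underestimated.

The mechanisms differ, but each calculation takes something for granted and charges the error to its answer.

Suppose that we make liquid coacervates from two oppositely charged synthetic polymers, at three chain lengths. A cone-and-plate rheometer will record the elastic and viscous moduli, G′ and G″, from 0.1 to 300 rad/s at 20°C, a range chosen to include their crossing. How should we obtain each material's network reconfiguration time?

Extracting one time requires a decision about how many relaxations exist, and a wrong decision distorts that time.

| Case | Imposed | Possibly missed | Distorted |
|---|---|---|---|
| KRas | All protein ready to bind | Slow conversion | On-rate |
| Fly | Doubling | Extra pigment | Silencing |
| Coacervate crossover | One mode | Faster mode | Network time |

Whether these polymers need two modes must be tested. If they do, the equations supply the direction: once the fast mode's viscosity passes about a quarter of the slow mode's, the inverse crossover frequency lies nearer the fast time. Even with one clean crossing, it can be tenfold too short and misorder the chain lengths.

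Unlike the other cases, this needs no separate control sample, because the spectra contain the test. Fit G′ and G″ simultaneously to two Maxwell components, each with a nonnegative viscosity and time. Compare with a one-mode fit using residuals and an information criterion. Where two are needed, confirm that the slower time's inverse falls within the sweep, and report that time with its bootstrap uncertainty.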